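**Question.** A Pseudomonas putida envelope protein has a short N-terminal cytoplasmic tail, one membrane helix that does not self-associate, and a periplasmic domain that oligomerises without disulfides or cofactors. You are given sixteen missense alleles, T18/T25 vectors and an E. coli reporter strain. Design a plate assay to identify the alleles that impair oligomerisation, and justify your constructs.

**Model answer.** The assay must reveal partial losses through an indirect signal. If modest activity already yields the full signal, partial losses become invisible. Colour staining for a receptor's RNA in brain can look nearly normal after deletion in many neurons, probably because the stain is nonlinear and the remaining cells obscure the gaps.

X-gal colour is also nonlinear, and anchored fusions may be crowded or bridged enough to keep it at maximum. Impaired alleles would then be classed as normal. Such misclassification occurs with full-length E. coli MreC, although the evidence is limited to that protein.

I would therefore screen the unanchored periplasmic domain in the cytoplasm. I would delete the tail and helix, omit any signal peptide, and put each allele in both N-terminal fusions. After confirming that wild type clearly exceeds empty vectors, I would compare spots at 30°C on 40 µg/mL X-gal and 100 µM IPTG, and immunoblot negatives. Parallel full-length fusions should show whether masking occurs here, but a normal signal from them would not cancel a defect in a stable isolated domain.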